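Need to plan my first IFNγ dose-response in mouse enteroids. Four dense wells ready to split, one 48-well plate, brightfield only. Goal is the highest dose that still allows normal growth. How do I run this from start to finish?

I'd test vehicle plus seven doses of mouse IFNγ at 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 ng/mL, in triplicate. That fills the inner 24 wells, with PBS in the outer ones to limit evaporation. With continuous exposure, expect the limit at or below roughly 1 ng/mL, though it varies by line and lot.

Beforehand, reconstitute the cytokine per its datasheet and freeze single-use aliquots with 0.1% BSA at −80°C. Thaw the matrix at 4°C and warm the plate overnight.

On day 0, pool three wells and passage the fourth as backup. Break the enteroids into crypt-sized fragments, wash in cold medium, and spin at 200 to 300 g for 5 minutes. Count and prepare enough for 30 domes, each with 50 to 100 fragments in 20 µL. Mix often while plating, set for 15 minutes at 37°C, and add 250 µL growth medium without cytokine. Freshly broken fragments are more sensitive to IFNγ, so dosing at plating can make a tolerated dose look toxic. Allow at least 90 minutes of recovery, with overnight giving a comfortable margin.

On day 1, photograph every well and count the live enteroids as your baseline. Serially dilute the IFNγ in complete medium, making 1 mL per dose with matched carrier and changing tips between steps. Replace the medium, scattering the doses across the plate. Refeed with fresh dilutions on day 3 and image daily through day 5, using the same fields and settings. I'd stop there, at four days of exposure, since five can deplete stem cells even at low doses.

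For each well, score survival relative to day 1, median area and the fraction budding, ideally blind and measuring at least 20 enteroids. Dark lumens alone are normal, whereas a lost epithelial edge and collapse indicate death. Survival matters because measuring only the survivors can make a toxic dose look harmless.

Define normal before looking, for example all three measures within 15 to 20% of vehicle, and take the highest dose that passes with every lower dose also passing. If even 10 ng/mL does nothing, suspect the cytokine and try a fresh vial. Four days isn't guaranteed to spare stem cells, so split the chosen dose and vehicle wells equally into plain growth medium and compare regrowth. Confirm your pick on two more passages with twofold steps around it, using the same lot and the recovery and exposure times planned for your real experiments.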